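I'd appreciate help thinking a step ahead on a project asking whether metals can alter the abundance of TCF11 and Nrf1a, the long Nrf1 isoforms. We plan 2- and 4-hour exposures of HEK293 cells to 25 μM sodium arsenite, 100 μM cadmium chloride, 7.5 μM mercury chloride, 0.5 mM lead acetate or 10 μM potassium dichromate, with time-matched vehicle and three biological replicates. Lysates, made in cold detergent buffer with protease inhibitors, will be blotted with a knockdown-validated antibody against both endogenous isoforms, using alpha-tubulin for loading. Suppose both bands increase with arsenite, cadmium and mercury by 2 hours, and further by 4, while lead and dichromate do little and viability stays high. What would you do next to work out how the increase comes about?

Nrf1 is continually made and rapidly destroyed through ER-associated degradation, so a rise in both isoforms within two hours suggests slower turnover, especially with three thiol-reactive agents. Could this be peculiar to HEK293? Other cells may differ in sensitivity, but the degradation machinery is widely shared, and you are explaining a response in these cells, so that doesn't change the next step.

I would run a cycloheximide chase after two hours of metal or vehicle, sampling at 0, 15, 30, 60 and 120 minutes, with NFE2L1 RT-qPCR alongside. A longer half-life with unchanged mRNA would indicate stabilisation. Then measure Nrf1 ubiquitination and proteasome activity to locate the slowed step.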